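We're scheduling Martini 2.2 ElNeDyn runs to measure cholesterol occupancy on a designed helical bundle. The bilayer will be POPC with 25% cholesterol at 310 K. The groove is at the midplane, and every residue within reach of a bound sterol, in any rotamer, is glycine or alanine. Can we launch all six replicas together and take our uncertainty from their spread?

Agreement among replicas can hide a shared error when a model holds the frame but frees the parts being measured. With this network, a bulky side chain can turn into the membrane and alter cholesterol binding while the backbone looks normal. That is why one ordinarily checks groove residues against the atomistic structure and restrains artificial flips throughout production.

But this requires a side chain that can swing. In Martini 2.2, glycine and alanine are each a single backbone bead, so the network already holds your whole groove. Launch all six with the network alone, discard equilibration, check convergence as usual, and calculate the uncertainty across replicas.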